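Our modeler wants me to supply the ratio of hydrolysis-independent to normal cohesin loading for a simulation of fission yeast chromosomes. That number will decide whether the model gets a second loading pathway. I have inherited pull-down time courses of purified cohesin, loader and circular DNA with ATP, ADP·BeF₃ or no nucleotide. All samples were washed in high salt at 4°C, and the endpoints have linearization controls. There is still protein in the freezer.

Before dividing one slope by another, I need to know what accumulates in the analog tubes. Without hydrolysis, DNA becomes enclosed between the loader and Smc3, short of the main ring. That intermediate survives cold salt and lets cut DNA go, so these controls cannot exclude it. Fitting the inherited curves could give the model a pathway that does not exist, and no arithmetic will rescue them.

I'll repeat the series, stopping in cold 750 mM NaCl and washing without nucleotide. Half of each bead sample will then get 60 minutes at 32°C in 500 mM NaCl, which should strip the intermediate and spare completed loading. The rest stays on ice. After a final cold wash, I'll calculate 2 × warm-retained DNA / input, subtract the no-nucleotide value, and take my ratio from those initial slopes.

An hour isn't a proven optimum, so I'll first check that analog retention bottoms out while ATP retention holds. I also need cohesin still bound, released circles intact, and survivors freed by cutting. If the warmed analog series sits at background, I'll advise that these data don't justify a second pathway.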